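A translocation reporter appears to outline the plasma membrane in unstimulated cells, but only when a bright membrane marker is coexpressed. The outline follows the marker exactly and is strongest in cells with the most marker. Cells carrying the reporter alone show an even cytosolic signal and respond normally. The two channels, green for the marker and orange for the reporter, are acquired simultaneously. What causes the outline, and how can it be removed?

The outline is almost certainly bleed-through from the green marker into the orange channel. Green fluorophores have an emission tail that extends into the orange detection band, and during simultaneous acquisition that light is recorded as reporter signal. This explains why the outline matches the marker, scales with its brightness and disappears without it.

To remove it, acquire sequentially, with the blue excitation off while orange is recorded. For a typical pair, excite green at 488 nm and collect about 500 to 540 nm, then excite orange at 561 nm and collect about 575 to 630 nm. On a point scanner, switching between lines keeps the delay negligible. On a camera system, alternate exposures, ideally with single-band emission filters. Using less marker plasmid also helps, since the marker only needs to be bright enough to locate the membrane.

The quickest confirmation is to image cells expressing only the marker with your original settings. They should show the same orange outline despite having no reporter, and it should vanish when you switch off the blue excitation.

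If you need simultaneous acquisition for speed, or want to rescue existing data, use those marker-only cells to measure the background-subtracted ratio of orange to green. Multiply each background-subtracted green image by that ratio and subtract the result from the orange image. This requires identical settings, aligned channels and no saturated pixels. Do it before measuring translocation, because bleed-through raises the membrane baseline and shrinks the apparent fold response.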